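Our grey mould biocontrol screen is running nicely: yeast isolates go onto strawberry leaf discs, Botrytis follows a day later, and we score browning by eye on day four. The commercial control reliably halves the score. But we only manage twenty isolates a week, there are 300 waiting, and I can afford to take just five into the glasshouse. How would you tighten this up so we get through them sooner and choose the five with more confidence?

I'd split it into a quick cull and a stricter retest. First run 75 to 100 isolates a week on just four discs each, growing yeasts in deep-well plates and roughly matching their densities. Keep your timings, put Botrytis-only and commercial controls on every plate, and spread each isolate's discs across leaves and plates. Photograph on day four and measure percentage browning with an ImageJ macro, checking it once against your eye scores.

Retest the best 30 in three independent runs with twelve discs each, adding a tenfold lower yeast dose to separate the strongest.

Try the top ten on detached flowers or fruit, where protection matters most. Identify them by sequencing and drop duplicates, potential pathogens and any growing at 37 °C, then take the five most consistent.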